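Why would an active enzyme leave its substrate uncut? I've been reading about chromosome contact mapping, where MboI digests DNA poorly in fixed liver slices much thicker than 10 µm. Possibly it can't travel far through the crosslinked tissue. If so, apparent resistance can simply reflect what lies between an agent and its target.

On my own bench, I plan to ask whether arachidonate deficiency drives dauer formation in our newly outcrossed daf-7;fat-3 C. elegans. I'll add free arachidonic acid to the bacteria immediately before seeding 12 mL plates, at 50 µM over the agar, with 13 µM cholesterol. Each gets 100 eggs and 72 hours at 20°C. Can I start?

I too am counting on something making its way into intact material, and any shortfall will look like a lack of response. For enzyme, read fatty acid, and for fixed tissue, the worm's membranes. I could see undiminished dauers and wrongly clear the deficiency of blame.

I can't make a worm thinner, so the remedy has to come from knowledge of worm feeding. At this dose and by this route, methyl arachidonate lowers dauer formation while the free acid gives a false negative. Permeability is only the presumed reason.

I'll get the methyl ester first, make it 100 mM in ethanol, and mix 6 µL into each plate's bacteria, with equal ethanol for controls. Should dauers persist, I'll check washed worms for arachidonate or its products before concluding anything.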